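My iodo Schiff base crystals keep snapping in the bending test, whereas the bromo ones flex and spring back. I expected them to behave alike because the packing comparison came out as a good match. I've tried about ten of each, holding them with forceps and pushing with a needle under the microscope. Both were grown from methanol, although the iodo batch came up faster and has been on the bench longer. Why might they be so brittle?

My best bet is that the iodo crystals are thicker or more flawed because they grew faster. Ten from one batch can't yet tell you that the compound itself is brittle. I'd consider these causes in order:

- Growth defects start cracks, and thicker crystals suffer more strain at the same curvature. Regrow from a roughly twofold more dilute solution, evaporating through a pinhole, and choose thin, clear needles.
- Time on the bench may have damaged them through light, hydrolysis or solvent loss, if solvated. Test them fresh and store them sealed in the dark.
- You may be pushing a different face if the habit has changed. Index the faces and try both pairs of sides, checking the cell too in case this batch is another form.
- The difference may be intrinsic. Packing comparisons only measure geometry, and iodine's stronger halogen bonds can hinder the small molecular movements that allow bending.

The quickest check is to bend your thinnest iodo needle beside an equally thick bromo one. Then compare fresh batches, filming under a little inert oil and discounting breaks at the forceps. Estimate breaking strain as thickness divided by twice the bend radius just before fracture.

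If good iodo crystals still fail at lower strain, recheck the packing with a 30-molecule overlay in Mercury. For long or flat molecules, the default 15 can sit within one double layer and miss different stacking, while an XPac 3-D match can skip alternate molecules. Then compare halogen contacts and CrystalExplorer energy frameworks, followed by nanoindentation if available.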